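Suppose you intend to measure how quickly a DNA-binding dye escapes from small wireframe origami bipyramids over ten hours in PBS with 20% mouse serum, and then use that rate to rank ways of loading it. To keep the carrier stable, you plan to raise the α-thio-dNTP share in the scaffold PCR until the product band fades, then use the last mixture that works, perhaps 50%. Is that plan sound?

No. Carrier breakdown can masquerade as dye release, and your plan may select a poorer carrier.

1. Begin with 20% of each dNTP as its α-thio form. At 35% and above, these wireframes can fold less well and be lost faster in serum, although the polymerase still delivers scaffold.
2. Prepare 0% and 35% scaffolds as well, because the ideal share may vary between designs.
3. Gel-purify each, anneal overnight with tenfold staples in TAE with 12 mM MgCl₂, and inspect folding by gel. Don't double the staples, as that gives no visible improvement at 20% or 35%.
4. Quantify the intact band in replicate samples after ten hours in serum and in matched nuclease-free buffer. The buffer exposes losses that need no nuclease.
5. Track intact carrier alongside dye release. Although 20% can give about twice the survival of unmodified scaffold, almost half the particles may disappear.
6. Rank the loading methods on the 20% carrier, switching to a higher share only if it assembles well and also outlasts that carrier.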